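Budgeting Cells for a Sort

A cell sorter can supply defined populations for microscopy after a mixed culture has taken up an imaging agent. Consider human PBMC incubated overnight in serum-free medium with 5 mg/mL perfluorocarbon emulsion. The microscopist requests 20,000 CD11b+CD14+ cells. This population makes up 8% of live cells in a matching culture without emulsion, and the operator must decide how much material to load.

Budget for a monocyte fraction roughly 8- to 17-fold below the control. Overnight labeling can shrink this gate despite high viability, low-attachment plastic and scraping, so the apparent requirement of 250,000 cells is far too small. Divide the target by the control fraction times 0.05: 20,000 / (0.08 × 0.05) gives five million live cells, before staining and sorting losses. Because the estimate is provisional, first compare monocyte percentages and absolute yields in small labeled and unlabeled cultures. The monocytes you recover may not represent the original population.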